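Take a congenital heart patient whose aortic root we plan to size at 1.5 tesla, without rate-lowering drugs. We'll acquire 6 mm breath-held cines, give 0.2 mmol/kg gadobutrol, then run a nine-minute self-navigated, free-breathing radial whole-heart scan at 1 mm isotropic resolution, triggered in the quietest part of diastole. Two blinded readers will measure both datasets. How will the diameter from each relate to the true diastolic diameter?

The cines come before the gadobutrol, so only the whole-heart scan sees its effects. Besides brightening blood, it enters the aortic wall and could blur the inner edge. However, the wall is only about 2 mm thick and enhances much less than blood, so any shift should be a fraction of a millimetre. Washout over nine minutes mainly changes contrast in an interleaved radial scan, and the agent has no meaningful effect on vessel tone or heart rate.

Without rate control, diastolic rest may be short, and self-navigation leaves some respiratory motion uncorrected. Both soften edges, but substantial bias would take marked tachycardia or irregular breathing. Mid-diastolic pressure also slightly exceeds end-diastolic pressure, probably adding under a millimetre.

Breath-holding shifts the root between cine slices, and 6 mm slices average across curved sinuses. A slice can miss the widest level and read small, or lie obliquely and read large, typically by roughly 1–2 mm.

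I expect both to be close to the true diastolic diameter, with no large systematic bias. The whole-heart measurement should usually be closer, within roughly 1 mm, because you can reformat through the widest true cross-section. Cine should fall within roughly 1–2 mm, provided both use the same edge convention.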